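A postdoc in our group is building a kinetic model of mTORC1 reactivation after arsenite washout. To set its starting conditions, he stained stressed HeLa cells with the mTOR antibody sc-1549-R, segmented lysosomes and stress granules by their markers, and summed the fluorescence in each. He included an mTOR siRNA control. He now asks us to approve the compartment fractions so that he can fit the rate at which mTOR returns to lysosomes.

These fractions should not enter the model. Santa Cruz sc-1549-R shows granule mTOR but can miss what remains on lysosomes, so he could end up fitting the return of protein that never left. His siRNA control addresses only the authenticity of what he can see.

He should stain twin coverslips before stress, after stress and at each recovery time. One needs sc-1549-R with G3BP1, and the other needs Cell Signaling 7C10 with LAMP1 to reveal the lysosomal pool. Both antibodies are raised in rabbit, hence the separation. An additional pair should follow Raptor, whose departure from lysosomes can occur without loss of 7C10 signal. A model of mTORC1 has to make that distinction.

Dividing compartment intensity by nearby cytoplasmic intensity will give a separate enrichment curve for each antibody. Even together, those curves cannot supply fractions of total mTOR, which must remain unknown parameters. Because the selectivity is only qualitatively established, he should run his siRNA control with both antibodies before fitting anything.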